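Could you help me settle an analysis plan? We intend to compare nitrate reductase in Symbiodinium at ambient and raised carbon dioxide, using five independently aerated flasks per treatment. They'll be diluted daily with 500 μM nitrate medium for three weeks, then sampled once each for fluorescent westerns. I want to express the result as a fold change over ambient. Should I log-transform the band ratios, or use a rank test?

Pseudoreplication is the first thing most reviewers look for in carbon dioxide work, and your independent flasks take care of it.

My concern is the denominator. You're dividing by the amount of an enzyme in a fully acclimated control, and a pathway can be busy while its enzyme is barely detectable. It may be that a small pool is all that steady growth takes, although that hasn't been tested in these algae. Dividing by a value near zero turns slight background errors into large effects.

After three weeks of daily feeding, your ambient flasks could well supply that value. You might get a spectacular but meaningless fold change, or two sets of blanks that you read as no effect. Neither logs nor ranks would recover the missing information.

Symbiodinium growing steadily on nitrate gives weak, inconsistent or absent bands, which needn't mean that the western has failed or assimilation has stopped. Keep your planned samples, but then move each culture into nitrogen-free medium for four days, maintaining its gas treatment. Take a baseline, add 500 μM nitrate without ammonium, and harvest after three and six hours at about 150 μmol photons per square metre per second. Process the cells immediately. Divide each background-corrected 110 kDa band by its cytochrome f band, and compare treatments on those induced values, logged if their spread calls for it. Report the outcome as an effect on nitrate reductase induction.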